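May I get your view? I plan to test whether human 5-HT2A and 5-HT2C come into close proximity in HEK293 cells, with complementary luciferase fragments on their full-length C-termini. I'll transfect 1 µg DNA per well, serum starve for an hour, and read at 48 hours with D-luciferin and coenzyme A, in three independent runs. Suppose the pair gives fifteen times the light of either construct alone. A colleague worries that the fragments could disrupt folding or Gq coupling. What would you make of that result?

Your colleague's concern is reasonable in principle, since the fragments are bulky and these tails bind trafficking and scaffolding proteins. However, Gq engages mainly the cytoplasmic core and intracellular loops, and GPCRs with full-length tails generally tolerate C-terminal fusions. Your readout also doesn't require Gq activation, so even a substantial loss of coupling would leave the proximity measurement intact. To mislead you, the tags would have to misfold the receptors badly enough that aggregates supplied most of the light, which seems unlikely for this kind of fusion. A serotonin calcium response for each construct would be useful if you later make claims about signalling.

I would give more thought to expression level. Either fragment alone is essentially dark, so fifteenfold is measured against a very low floor, and receptors crowded into the same membranes can complement through chance encounters. Firefly fragments have little affinity for each other, which limits this, but with transient overexpression it could still contribute an appreciable share of the signal. That matters if you claim selective binding, though much less for your stated question, because the tails must still come close to produce light.

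I would therefore read the result as good evidence that tagged 5-HT2A and 5-HT2C come into close proximity in HEK293 cells, roughly within ten nanometres, under your expression conditions. Possible effects on Gq coupling don't undermine that reading. The assay doesn't tell you whether the receptors touch directly, meet at the surface or inside the cell, or associate at native levels. If you want to go on to call them a specific heteromer, titrate the DNA down and show that the pair outperforms an unrelated membrane protein carrying the same fragment at matched expression and location.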